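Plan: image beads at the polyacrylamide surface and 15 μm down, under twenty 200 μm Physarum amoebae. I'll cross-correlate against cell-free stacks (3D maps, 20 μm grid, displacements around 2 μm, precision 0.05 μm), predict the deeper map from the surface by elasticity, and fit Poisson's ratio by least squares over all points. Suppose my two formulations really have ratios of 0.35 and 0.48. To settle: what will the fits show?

In a linear elastic gel, the full 3D surface displacement fixes the displacement below. Young's modulus cancels, leaving Poisson's ratio, ν, as the only material parameter. For a thick gel, each spatial component with wavenumber k decays with depth z as exp(−kz), with an additional term proportional to kz·exp(−kz)/(3 − 4ν).

Is that dependence large enough to measure? The factor 1/(3 − 4ν) is 0.63 at 0.35 and 0.93 at 0.48. For wavelengths of 100 to 200 μm, which the grid samples adequately, kz·exp(−kz) is about 0.3 to 0.37 at 15 μm. With 2 μm displacements, the two predictions therefore differ by roughly 0.2 μm, four times the precision. Each cell provides around a hundred points, and surface noise is too small relative to the signal to bias the fit much.

The fits should separate the formulations clearly, clustering near 0.35 and 0.48. Individual cells may scatter by roughly a few hundredths, with the means tighter than that.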